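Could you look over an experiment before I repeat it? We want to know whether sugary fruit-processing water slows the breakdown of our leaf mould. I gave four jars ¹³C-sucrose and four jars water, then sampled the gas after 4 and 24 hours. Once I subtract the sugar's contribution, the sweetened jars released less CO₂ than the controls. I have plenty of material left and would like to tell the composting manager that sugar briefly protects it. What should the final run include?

Include ¹⁵N pool dilution beside the gas measurements. Microbes can burn your sucrose while dismantling leaf mould for nitrogen, so its respiration can drop even as gross ammonium production rises severalfold. An ordinary ammonium test would miss whatever they take up again.

Repeat the gas jars, adding three extraction jars per replicate of both treatments at equal moisture. Mix 99 atom% ¹⁵NH₄Cl into those at about 3 mg N/kg, since more could blunt the response. Harvest at 0, 4 and 24 hours, shaking 10 g in 50 mL of 1 M KCl for an hour. Filter, diffuse with MgO onto acid traps for about three days, and measure ammonium-N (M) and its ¹⁵N atom% excess (E).

Over time t, gross mineralisation is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Express each flux as sucrose minus water. If both fall, your claim gains support. If mineralisation rises, tell the manager that the fluxes are decoupled and protection is unproven. Evidence for this behaviour comes from one forest soil, so pilot it with your leaf mould.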